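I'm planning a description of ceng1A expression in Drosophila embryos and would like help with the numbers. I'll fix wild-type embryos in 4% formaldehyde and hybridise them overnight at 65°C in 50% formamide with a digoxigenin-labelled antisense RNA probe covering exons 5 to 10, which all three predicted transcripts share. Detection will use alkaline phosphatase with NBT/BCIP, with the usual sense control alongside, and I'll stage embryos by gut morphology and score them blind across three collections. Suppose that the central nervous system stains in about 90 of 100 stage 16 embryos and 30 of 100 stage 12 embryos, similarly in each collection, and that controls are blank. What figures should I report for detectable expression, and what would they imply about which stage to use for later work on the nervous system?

I first wonder whether the stain could be something other than ceng1A. A long probe in 50% formamide at 65°C needs extensive complementarity, so a related transcript is unlikely to produce this pattern. The blank sense control cannot exclude cross-hybridisation, but it argues strongly against general sticking, antibody binding, endogenous phosphatase and stray NBT/BCIP precipitate. The hot hybridisation also largely inactivates endogenous phosphatase.

Then I consider what the preparation does to embryos of different ages. Formaldehyde can reduce probe access, while the usual bleach, heptane and methanol steps remove barriers at both stages. Cuticle does exclude probes, but mainly from late stage 16 into stage 17. It might explain a few older negatives, which would shrink the difference. To create a threefold gap, processing would have to selectively spoil stage 12 embryos, which are normally readily accessible.

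Finally, colour development sets a threshold, and the condensed stage 16 nerve cord is easier to see. That could contribute to the gap, but it is part of what detectable expression means. Unstained embryos need not lack the transcript.

I would report detectable central nervous system expression in about 90% of stage 16 embryos and 30% of stage 12 embryos. With 100 scored per stage, the approximate 95% intervals are 83–94% and 22–40%. These figures cover the three transcripts collectively and do not mean threefold more RNA. I would use stage 16 for later nervous system work, including stage 12 if the onset of expression matters.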